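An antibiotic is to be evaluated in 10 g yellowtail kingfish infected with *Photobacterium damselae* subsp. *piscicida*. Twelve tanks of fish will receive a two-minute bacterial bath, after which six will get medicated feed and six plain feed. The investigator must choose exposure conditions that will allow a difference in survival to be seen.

A drug can show a survival benefit only if enough untreated fish die. Brief baths serve poorly because this bacterium does not easily breach kingfish skin and mucus. Mortality remains modest and follows no consistent trend from 10⁴ to 10⁷ colony-forming units per mL.

With ethical approval, anesthetize every fish and make one 1–2 mm scalpel incision on the tail before the two-minute immersion. Deaths then increase with dose, an effect known for one isolate at this fish size. Titrate in cut, unmedicated fish from the same batch, and apply the chosen challenge to all twelve tanks.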